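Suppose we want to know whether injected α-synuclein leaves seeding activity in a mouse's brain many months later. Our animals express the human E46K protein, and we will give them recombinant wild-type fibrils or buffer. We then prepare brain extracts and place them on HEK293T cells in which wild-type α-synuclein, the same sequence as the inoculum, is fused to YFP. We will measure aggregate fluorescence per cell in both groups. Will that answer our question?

Yes, it will. You may remember that a matched reporter fails when E46K mice receive E46K fibrils, and that we then turn to full-length E46K,A53T. But look at what goes into the syringe here. These fibrils are wild-type, and after passage in E46K mice they seed the wild-type reporter. The double mutant would actually miss them. Nor should a blank stain for phosphorylated α-synuclein shake a positive result, as these mice carry seeds without it. So we keep our wild-type cells and read them against the buffer-injected brains.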